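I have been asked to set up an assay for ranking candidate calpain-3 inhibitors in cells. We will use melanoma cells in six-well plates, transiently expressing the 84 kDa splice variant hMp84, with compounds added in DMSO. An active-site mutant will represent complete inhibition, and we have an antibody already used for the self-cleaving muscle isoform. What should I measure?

Scoring fragments would be convenient, but it would mean treating the breakdown of an enzyme as a record of its own work. Disabling a protease stops only the cuts that it makes. It remains a substrate for its neighbours, and their share of the cutting can change with isoform and cell type.

Here the expectation comes from muscle, while my protein is a different variant among melanoma enzymes. If those do much of the cutting, even a perfect inhibitor would barely change the blot, and I would throw it away.

That risk is real for hMp84. In melanoma cells, wild type and mutant both give substantial full-length protein and similar fragments, probably through other proteases, although essentially only the wild type harms the cells. So I will look for a substrate that is cleaved with wild type but not with mutant or empty vector. I will run all three together at 24 hours, collecting attached and floating cells separately, and use detachment as supporting evidence, with compound-only wells to reveal toxicity. I will rank compounds on that substrate once it is validated, and reject none for leaving hMp84 fragmented.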